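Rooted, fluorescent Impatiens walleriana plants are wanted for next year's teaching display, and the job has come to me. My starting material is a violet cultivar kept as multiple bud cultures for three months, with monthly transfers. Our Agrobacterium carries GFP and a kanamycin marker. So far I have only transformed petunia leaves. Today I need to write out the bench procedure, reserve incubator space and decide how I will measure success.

Impatiens bud clusters need an unusually long stay with Agrobacterium. I can expect GFP in something like three clusters out of ten after six or seven days, whereas my petunia habit of two or three would leave me almost empty-handed. I will reserve the incubator for a week.

My worry over such a stretch is bacterial overgrowth. The answer is to withhold moisture, since nearly dry paper can contain it for up to ten days. I must resist wetting the paper generously, and I must not end the incubation early out of habit.

On day zero, I isolate 5 mm clusters. I make up half-strength MS with 30 g/L sucrose and 200 µM acetosyringone at pH 5.4, and resuspend the bacteria to OD600 0.5. After immersing the tissue for 30 minutes at room temperature, I remove the liquid by pipette. Clusters go in tens into 100 mm dishes holding just filter paper and about 40 µL of inoculation medium.

Until day six, they remain at 24°C without light, and I look in for desiccation and bacterial spread.

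On day six, they go straight onto bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin. I allow five to eight weeks for shoots, keep the selection unchanged for elongation, and drop kanamycin to 35 mg/L for rooting.

These are working settings, and even the duration has little independent support. For this violet cultivar I will twice compare three, five, six, seven and nine days, with forty clusters across four plates each time point. I will score the percentage expressing GFP, browning and overgrowth at the same interval after inoculation, then keep the briefest treatment with near-peak expression and sound shoots.

For the display, a plant qualifies only with uniform fluorescence and molecular confirmation of integration. Shoots sharing a starting cluster count as one event.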